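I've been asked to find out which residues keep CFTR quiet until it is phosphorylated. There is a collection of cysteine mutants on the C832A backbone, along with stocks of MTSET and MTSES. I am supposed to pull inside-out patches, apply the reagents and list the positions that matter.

My first patches must be the backbone alone, because it reacts too. MTSET roughly doubles or triples its current before or after PKA, so even a wash-resistant tripling tells me nothing about an added cysteine.

I'll calculate treated current over ATP-only current, keeping mutants that significantly outdo identically handled C832A. Real responders may rise ten- to twentyfold before phosphorylation.

MTSES is unsuitable for screening, as even 50 µM inhibits this backbone strongly and for good. Findings elsewhere are mixed, so I'll confirm both effects here.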